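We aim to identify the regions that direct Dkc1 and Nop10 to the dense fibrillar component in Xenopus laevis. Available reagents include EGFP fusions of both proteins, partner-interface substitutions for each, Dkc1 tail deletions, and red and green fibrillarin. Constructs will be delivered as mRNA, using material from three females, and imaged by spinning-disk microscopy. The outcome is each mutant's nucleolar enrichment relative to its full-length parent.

The choice of host cell matters most. Dkc1 will be mapped in embryos, where it accumulates in nucleoli. In stage V–VI oocytes, a fusion has to join structures assembled earlier, and neither Dkc1 nor Nop10 detectably does so, although their partners Gar1 and Nhp2 do. Parent and mutant would look equally negative. The likely cause is a limited stock of complexes whose cores seldom exchange, whereas dividing cells keep making more. Support is qualitative and thin, and embryonic accumulation is not established for Nop10, so a pilot in both systems will determine its host.

1. Full-length fusions will be tested first, alongside red fibrillarin. No mutant will be scored in a system where its parent lacks enrichment.

2. Embryos will receive 100, 250 or 500 pg at the one- or two-cell stage and be imaged roughly a day later, once gastrulation is over. These are conventional starting doses, and we will keep the lowest that is clearly visible.

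3. Pilot oocytes will receive about 1 ng, with nuclei isolated under oil one to three days later. If soluble fluorescence obscures nucleoli, additional nuclei will spend 20 minutes in oocyte Ringer's solution, for inspection only.

4. In unwashed nuclei, we will calculate E = (nucleolus − background)/(nucleoplasm − background). Values around or under one indicate no enrichment. An intact, nuclear fusion that fails in oocytes despite a working control will be judged in embryos before any tag change. We will not escalate the dose, which is unlikely to overcome filled sites.

5. Interface substitutions and disordered-tail deletions will be analyzed separately, after confirming that the deletions leave partner contacts intact. Unchanged enrichment will be interpreted cautiously because endogenous protein may conceal a defect.

6. Unenriched mutants will be rebuilt with a red tag and an anti-GFP nanobody. If GFP-fibrillarin recruits them, we will conclude that they remain able to enter the compartment.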